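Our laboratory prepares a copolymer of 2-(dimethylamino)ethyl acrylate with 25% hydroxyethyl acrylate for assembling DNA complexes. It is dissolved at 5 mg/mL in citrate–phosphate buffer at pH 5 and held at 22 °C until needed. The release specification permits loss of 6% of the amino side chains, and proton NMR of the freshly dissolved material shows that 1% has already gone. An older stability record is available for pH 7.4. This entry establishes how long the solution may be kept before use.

Use a provisional hold time of three days, and extend it only with early and late hydrolysis rates measured at pH 5. Do not scale the pH 7.4 record tenfold per pH unit. That predicts a 250-fold slowdown, whereas the real protection is only about sixfold to sevenfold initially and about twentyfold later.

1. Convert the permitted loss L into a budget, B = −ln(1 − L), and subtract existing hydrolysis on the same scale, because it counts against the specification. Here B = 0.062 − 0.010 = 0.052.
2. Divide B by the initial rate constant k1. A starting estimate of 0.016 per day gives about three days. This is conservative because hydrolysis slows with time, but the estimate applies to deuterated phosphate saline and needs checking in our buffer.
3. Follow the fraction x released as dimethylaminoethanol by proton NMR in the actual formulation. Sample immediately, several times on the first day, and daily for at least a week. Sparse sampling would average away the fast phase.
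4. Check pH at each sampling. The polymer itself buffers and can overwhelm a weak buffer, so the solution may not be at its nominal pH.
5. Plot −ln(1 − x) against time and fit an early slope k1 and a later slope k2. Choose the breakpoint t1 from the data, expecting about one day. The slowing probably occurs because new carboxylates repel hydroxide.
6. If B ≤ k1·t1, set the limit to B/k1. Otherwise use t1 + (B − k1·t1)/k2, which deducts the early loss before applying the slower rate. Use upper confidence bounds on both rates so that uncertainty shortens the hold.
7. Age a separate batch to the proposed expiry and confirm that total loss stays within 6%, since one fit does not capture batch variation.
8. Remeasure for other temperatures, charged comonomers or polymer already complexed with DNA, because these rates may not carry over.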